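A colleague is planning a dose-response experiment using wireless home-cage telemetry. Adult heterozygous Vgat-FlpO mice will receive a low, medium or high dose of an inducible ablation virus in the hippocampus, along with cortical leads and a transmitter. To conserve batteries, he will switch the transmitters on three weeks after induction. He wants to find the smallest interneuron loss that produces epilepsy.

Switch the transmitters on for a full week before induction, and add uninduced carrier littermates with identical surgery at each virus dose. Close to half of operated carriers in an affected colony have seizures without ablation. Under the present plan, even the lowest dose could appear to produce epilepsy while doing nothing.

That background is known from cortical recordings of adults in one C57BL/6N colony. Neither a different colony nor a wireless link gives him grounds to assume it away.

He should start the baseline, with video, after two weeks of recovery, and budget batteries to run through induction and four subsequent weeks. This arrangement uncovers prior epilepsy, though its merits relative to other arrangements are unmeasured. The controls stay on throughout, since a silent week can hide occasional or deep seizures.

For each mouse, he should subtract the baseline rate from each later week's rate, then compare induced and uninduced mice at each dose. If all baselines are silent, he can report the smallest lesion giving lasting seizures absent from controls. If mice were already seizing, he should report at most the smallest lesion that aggravates epilepsy.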